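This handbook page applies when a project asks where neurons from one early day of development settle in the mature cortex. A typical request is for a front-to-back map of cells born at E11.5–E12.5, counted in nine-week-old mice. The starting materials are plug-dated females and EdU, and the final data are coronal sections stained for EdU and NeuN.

A hastily drawn timetable would aim to catch every S phase and could produce no adults at all. At this stage, four-hourly dosing at 15 mg/kg can lose virtually all pups around birth.

1. Use ICR dams, with transgenes supplied by the sire, because robust mothers help litters survive.
2. Treat each dam for one day only, and choose the schedule by stage, because tolerance appears to shift.
3. For E11.5–E12.5, administer 15 mg/kg intraperitoneally every six hours, four times. This spacing allows pups to be reared. Reserve six four-hourly doses for E10.5–E11.5, and expect to raise only about three pups in five.
4. Monitor trial litters for stillbirth and abandonment, because survival with four doses is poorly characterized. Answer heavy losses with fewer, wider-spaced injections. Repeat this check for any new strain, stage or analog.
5. Confirm labeling at birth. Four doses should yield approximately five times a one-dose control.
6. Divide double-positive cells by all NeuN-positive cells in the adult target layer at several rostrocaudal levels, because coverage varies and cannot be assumed complete.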